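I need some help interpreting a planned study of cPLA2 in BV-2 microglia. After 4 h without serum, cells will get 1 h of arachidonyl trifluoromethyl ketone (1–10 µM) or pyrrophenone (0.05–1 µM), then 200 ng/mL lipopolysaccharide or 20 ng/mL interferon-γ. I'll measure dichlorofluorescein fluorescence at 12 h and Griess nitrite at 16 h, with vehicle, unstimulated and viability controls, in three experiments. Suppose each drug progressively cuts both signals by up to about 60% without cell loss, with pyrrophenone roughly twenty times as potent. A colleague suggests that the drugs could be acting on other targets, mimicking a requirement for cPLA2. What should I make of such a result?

The natural reading is that cPLA2 activity supports both oxidant and nitric oxide production in these cells. The inhibition is graded, appears with two stimuli that use different receptors, and is seen in two chemically different assays. Your viability controls exclude the simple explanation that fewer cells are making the signal.

Your colleague's suggestion would carry weight if you had only the trifluoromethyl ketone, which also inhibits calcium-independent PLA2 and other lipid-handling enzymes, including fatty acid amide hydrolase. Pyrrophenone, however, is structurally unrelated and much more selective for cPLA2α. It can have other effects, including on calcium release, as concentrations approach the micromolar range, but a response that builds progressively from tens of nanomolar fits its intended action.

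For other targets to explain your result, the two compounds would have to share a second target despite their different chemistry, or hit separate targets that happen to reduce both readouts to a similar extent. They would also have to do so at the concentrations where each inhibits cPLA2 in cells, with pyrrophenone the more potent by a margin that suits that enzyme. That is a lot of coincidence compared with both drugs acting on the target they are known to share. Direct interference with the dye is similarly unpersuasive, since nitrite falls too.

The straightforward interpretation holds. You would have good pharmacological evidence that cPLA2, most likely cPLA2α, contributes substantially to the oxidant and nitric oxide responses of BV-2 cells to both lipopolysaccharide and interferon-γ. Describe it as needed for the full response, since about 40% remains at the highest doses, through either incomplete inhibition or other pathways.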